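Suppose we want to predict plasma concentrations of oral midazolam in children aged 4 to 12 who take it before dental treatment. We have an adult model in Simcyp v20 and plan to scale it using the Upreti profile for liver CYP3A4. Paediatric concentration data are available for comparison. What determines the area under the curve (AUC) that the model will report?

Oral AUC = dose × Fa × Fg × Fh / clearance, where the fractions represent absorption, gut escape and liver escape. When gut metabolism dominates, Fg varies almost inversely with gut enzyme activity, so AUC depends on two maturation curves. Yet selecting Upreti leaves the gut at adult levels.

For tacrolimus in paediatric kidney recipients, this pairing roughly doubles predicted AUC. Upreti in both organs removes most bias, leaving peaks high and troughs lowish. Labs' results differ, and the benefit isn't established for midazolam. Therefore fix the liver curve, run flat and Upreti guts, and choose by observed AUC, peak and trough across age.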